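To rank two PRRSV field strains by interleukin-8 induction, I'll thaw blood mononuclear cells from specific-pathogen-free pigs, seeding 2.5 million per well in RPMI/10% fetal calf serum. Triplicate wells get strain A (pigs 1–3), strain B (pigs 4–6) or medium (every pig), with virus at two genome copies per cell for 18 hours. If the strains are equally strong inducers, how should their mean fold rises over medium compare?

Let's write down what each mean contains. For A, we have the response of pigs 1–3 divided by their own baselines, and for B we have the same for pigs 4–6. Changing the strain also changes the animals, so we are relying on the medium wells to cancel the pig effect.

They would do that if a pig that made twice as much interleukin-8 at rest also made twice as much on stimulation. But baseline and inducibility vary separately. Monocyte proportion, genetics and recovery from freezing all matter, and thawing and adherence to plastic can themselves induce plenty of interleukin-8. Suppose, for illustration, that two pigs both reach 10 ng/mL with the same virus, from baselines of 1 and 4. We get rises of tenfold and 2.5-fold with no strain difference at all.

Could that average out? Specific-pathogen-free status removes some variation, but twofold or larger differences between donors remain quite plausible, which is as large as the strain effect we might hope to find. With three pigs per strain, one strong responder can set the ranking. Triplicate wells only measure that pig more precisely.

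We should also ask whether equal genome copies mean equal stimulus. Stocks can differ in infectious fraction and in carried-over cytokines or cell debris, so our ranking would apply per genome copy of these preparations, and matched mock supernatant would be a useful control.

So equally strong strains need not give similar mean fold rises here. They would match on average over many random allocations of pigs, but in this experiment either could come out ahead, possibly by severalfold, and we couldn't separate strain from donor. We should split each pig's cells among A, B and medium in the same run, then compare A with B within each of the six pigs. Equal inducers should then give ratios centred on one.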